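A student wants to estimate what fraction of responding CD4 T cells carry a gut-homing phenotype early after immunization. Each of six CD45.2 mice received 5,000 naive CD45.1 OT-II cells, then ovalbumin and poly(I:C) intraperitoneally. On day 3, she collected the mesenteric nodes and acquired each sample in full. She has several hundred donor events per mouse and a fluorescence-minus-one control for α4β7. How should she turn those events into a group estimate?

The recorded events sample a population shaped by the priming conditions, so first consider whether the transfer distorted that population. With this immunization, giving 50,000–200,000 OT-II cells raises the day 3 α4β7+ fraction in mesenteric nodes above that seen with 5,000, although competition for priming suggests the reverse. The excess is gone by day 5, and dose has no detectable effect on CXCR5+ frequency or relative egress.

These mice received 5,000 cells, which is already the low-dose reference. The ordinary calculation applies, with no correction or extra titration.

1. Gate live, single CD4+ cells, then select CD45.1+ events. The congenic marker identifies the transferred cells and their descendants. Call their count in one mouse n.

2. Set the α4β7 boundary using the fluorescence-minus-one control. Call the number of donor events above it k.

3. Each sampled donor cell is either positive or negative. If the true positive fraction is p, the expected positive count is n × p. Solving for p gives the estimate k/n, or 100 × k/n as a percentage.

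4. Check counting precision. The count is approximately binomial, so the standard error of the fraction is √[p(1 − p)/n]. With 400 events, this is at most 2.5 percentage points.

5. Average the six percentages. Each mouse was immunized separately and is one replicate, so pooling all events would hide variation between animals.

6. Calculate the sample standard deviation, s, of those percentages. The 95% confidence interval is the mean ± 2.57 × s/√6, where 2.57 is the t value for five degrees of freedom. The observed spread already includes counting noise.

She can report that mean and interval as the day 3 α4β7+ percentage of mesenteric node donor cells, stating the cell number and immunization as usual.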